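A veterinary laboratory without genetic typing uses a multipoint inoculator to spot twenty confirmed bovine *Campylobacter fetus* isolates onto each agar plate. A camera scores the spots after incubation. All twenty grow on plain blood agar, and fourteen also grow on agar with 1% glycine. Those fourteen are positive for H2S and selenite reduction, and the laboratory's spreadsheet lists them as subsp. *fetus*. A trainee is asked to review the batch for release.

**1. Do the fourteen positive spots justify the spreadsheet's entries?**

They do not. Subsp. *venerealis* may withstand 1.1% glycine, however the plate is inoculated or read, and its intermedius biovar gives the same two positive reactions. For now, each entry should say "*C. fetus*, subspecies undetermined; *venerealis* not excluded."

**2. How should the next run be arranged and scored?**

Stamp standardized suspensions onto paired plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated on the finished agar with its blood. Image them after roughly three microaerobic days at 36–37°C. Among the fourteen, only those clearly growing above 1.1% qualify as presumptive *fetus*. Those stopping sooner are presumptive intermedius and need genetic confirmation, as does any suspected *venerealis* among the other six. Faint spots call for a repeat.

**3. How can the trainee tell whether the threshold suits this equipment?**

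Evidence for the threshold is slim, so every plate should carry genetically identified *fetus*, classical *venerealis* and intermedius. All three must grow without glycine, and only *fetus* should appear beyond 1.1%.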